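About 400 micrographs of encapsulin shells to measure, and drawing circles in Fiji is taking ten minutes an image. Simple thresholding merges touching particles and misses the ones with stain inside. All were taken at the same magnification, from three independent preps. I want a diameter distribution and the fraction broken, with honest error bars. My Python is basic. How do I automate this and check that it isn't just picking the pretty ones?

Try Cellpose, which separates touching particles well and can be trained through its graphical interface.

1. Correct its outlines on 10 to 15 image crops spanning all preps and stain qualities, including filled and broken shells. Retrain, then run the whole folder.
2. Measure the masks with scikit-image's regionprops_table, exporting equivalent diameter, image and prep. Convert to nanometres, exclude edge particles, and avoid circularity filters, which select the pretty ones.
3. Define broken beforehand, such as a visible gap in the wall. Count stain-filled shells separately, since intact ones can admit stain. Score 300 random particles per prep blind, giving at worst about ±6 percentage points at 95% confidence.
4. Mark every particle by hand in four random, unseen images per prep, before viewing the predictions. Compare detection rates for intact, filled and broken shells separately, along with false picks and diameters. Aim for over 90% in each class, and retrain if one lags.
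5. Plot intact-shell diameters by prep. Report the three mean diameters and broken fractions, each with their mean and SD, because your n is three.

If broken shells still get missed, automate only the diameters and count breakage in random fields with Fiji's Cell Counter. Keep your existing circles as a ready-made size check.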